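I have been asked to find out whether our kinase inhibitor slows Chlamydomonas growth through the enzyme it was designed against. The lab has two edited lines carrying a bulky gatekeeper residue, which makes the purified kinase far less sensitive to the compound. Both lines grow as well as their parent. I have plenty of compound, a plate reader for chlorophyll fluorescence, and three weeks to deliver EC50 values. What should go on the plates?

Our compound alone won't do. The mutant could have lost half its activity while the algae grow normally by leaning on another kinase. If our compound hits that backup too, resistance could vanish or reverse.

First I'll compare both enzymes' phosphorylation of a separate substrate, without drug and per amount of enzyme. Then I'll also plate a selective inhibitor of the likeliest backup and a second target inhibitor that the mutant resists and that spares the backup. Mutant hypersensitivity to the backup inhibitor, but not to the sparing inhibitor or an unrelated drug, would suggest compensation.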